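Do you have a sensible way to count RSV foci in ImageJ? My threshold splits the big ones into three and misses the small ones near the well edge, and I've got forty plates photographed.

I would flatten the background, blur enough to make each focus a single blob, and then threshold. Uneven illumination probably explains the missed edge foci, while patchy staining or watershed explains the splitting. In Fiji, try this:

1. Crop to one well and convert to 8-bit with consistent scaling. For colored stain, use the channel with the best contrast. Invert if necessary so that foci are bright.
2. Run Subtract Background with a radius larger than your biggest focus, starting at about twice its radius. Too small a setting hollows out large foci and splits them.
3. Apply Gaussian Blur, starting with a sigma of 2 to 3 pixels and staying well below the width of the smallest real focus.
4. Try Triangle or Otsu on a few representative wells to choose a threshold, then fix that value if exposures match. Automatic thresholds tend to invent foci in empty wells. If lighting varies, try Auto Local Threshold.
5. Run binary Close once or twice, then Fill Holes. Leave Watershed off.
6. Place a circular selection just inside the rim and run Analyze Particles. Set the minimum area at about half that of your smallest convincing focus, leave circularity at 0 to 1, and untick Exclude on Edges. Use the same circle size throughout, correcting for omitted area if you need absolute titers.

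Tune this on about a dozen hand-counted wells from several plates, including uninfected, sparse and crowded ones. Agreement within roughly 10%, with near-zero counts in negatives, is a sensible target. Then capture the steps with the Macro Recorder and run them through Process, Batch, Macro, saving outline overlays so you can spot mistakes quickly.

If neighboring foci merge, try Find Maxima on the blurred image and adjust the prominence until each gets one point. If sizes vary too much for either method, train a pixel classifier in Labkit or ilastik. For confluent wells, count the next dilution instead.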